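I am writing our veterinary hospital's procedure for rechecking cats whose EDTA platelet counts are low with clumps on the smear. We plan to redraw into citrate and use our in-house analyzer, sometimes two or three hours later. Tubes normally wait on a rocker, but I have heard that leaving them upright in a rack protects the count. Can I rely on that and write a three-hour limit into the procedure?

Use the rack, but do not promise three hours. With gentle rotation for that long, platelets in human citrate blood clump and the count drops about 30%, so a normal patient can appear thrombocytopenic. Standing the tube only halves that loss. How much it helps in cats, especially those already clumping in EDTA, is something your own samples will have to show.

Write the procedure this way: invert at collection, keep upright and off the rocker, count immediately, check a smear, and multiply by 1.1 for dilution. A low result from a rocked tube is reported with its handling and repeated on a fresh draw, as no single factor corrects it.

To explore a longer limit, count paired tubes from about ten such cats immediately, rock one and rack the other, then recount after your usual wait. Require an average within about 4.5% of fresh, and shorten the wait if racked tubes miss it. Resting magnesium sulfate read by fluorescence keeps well for human blood and may be worth including.

For this edition, specify that citrate rechecks are drawn only when someone can run them at once.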